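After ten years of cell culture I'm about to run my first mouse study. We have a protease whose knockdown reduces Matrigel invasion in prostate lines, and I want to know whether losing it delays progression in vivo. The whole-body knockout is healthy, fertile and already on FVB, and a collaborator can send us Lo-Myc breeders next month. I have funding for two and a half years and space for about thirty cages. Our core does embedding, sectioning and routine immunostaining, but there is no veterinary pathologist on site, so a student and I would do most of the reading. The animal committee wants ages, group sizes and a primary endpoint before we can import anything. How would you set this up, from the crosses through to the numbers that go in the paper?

I'd compare knockout and wild-type Lo-Myc littermates at twelve months, with the proportion of mice showing at least apparent microinvasion in the ventral lobe as the primary endpoint. Nearly all controls should have it by then, whereas unequivocal carcinoma is probably too rare to compare. Your hypothesis concerns invasion, which prostate weight can miss.

1. Cross Lo-Myc to the knockout, then mate Myc-positive heterozygotes to nontransgenic heterozygotes, keeping the transgene hemizygous. One pup in sixteen is a Myc male of each desired genotype.

2. Request 30 males per group. Allowing for a few losses, that gives roughly 80% power to detect a fall from a conservative 80% to 40% at two-sided 5% significance. Check that baseline against your collaborator's colony.

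3. Budget for about 480 pups from eight trios over six months, leaving twenty cages for ageing. FVB males fight, so group them at weaning and never remix. Collections should finish around month 24.

4. Keep five nontransgenic males per genotype as histology references. Specify humane endpoints, including urinary obstruction and 15 to 20% weight loss.

5. Weigh the lobes, fix in formalin for 24 to 48 hours and embed consistently. Cut three levels about 200 microns apart, with adjacent sections for H&E, smooth muscle actin, a basal cell marker (keratin 5 or p63), laminin and Ki67.

6. Define two categories beforehand. Apparent microinvasion means buds or nests entering stroma through gaps in the muscle. Unequivocal carcinoma means infiltrating glands with no basal cells, confirmed on another section. Muscle loss alone counts as neither, because pre-invasive cribriform PIN often loses its sheath while keeping basal cells. Search around those glands, where microinvasion starts, and expect its nuclei to look blander than PIN. Score independently and blind, and have a remote pathologist review a scanned training set, disagreements and a random fifth of cases.

7. Report incidence with Fisher's exact test and the risk difference with its confidence interval, also showing the two categories separately. Secondary measures are foci per tissue area, invasive area, PIN area, Ki67 and weight, each summarised per mouse.

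Hi-Myc is the better choice if you need frank carcinoma or your collaborator sees little invasion at a year, since it invades by about six to nine months. Before importing, ask for spare aged blocks. You can confirm that the lesions express your protease and practise on tangentially cut PIN, the classic false positive. Stromal expression matters too, because a whole-body knockout cannot establish which compartment is responsible.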